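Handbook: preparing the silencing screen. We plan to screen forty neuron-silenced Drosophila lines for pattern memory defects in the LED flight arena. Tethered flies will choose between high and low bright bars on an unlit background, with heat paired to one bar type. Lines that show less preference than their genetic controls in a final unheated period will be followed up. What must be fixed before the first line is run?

A low memory score can come from a defective fly or from a capable fly shown badly placed bars. On black, memory for high versus low bars varies with their average elevation, although untrained discrimination looks much the same. Centering the pair at eye level risks leaving controls little memory to lose.

1. Set heads to 0° under a scaled eyepiece, with the clamp in its arena orientation. Pitch shifts the bars in the fly's view.
2. Program identical pairs averaging 0° and +10°. The optimum is roughly +10° for young females of one wild-type strain viewing backlit prints, but LEDs and our stocks could shift it.
3. Train interleaved control groups on both and compare unheated preference. Escaping heat does not demonstrate memory.
4. If both fail, cover −20° to +30° in 10° steps. Use separate flies at each height so that training cannot carry over.
5. Retest the best height in new controls, since a winner can be lucky.

Lock that height into the stimulus file and run all forty lines with it.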